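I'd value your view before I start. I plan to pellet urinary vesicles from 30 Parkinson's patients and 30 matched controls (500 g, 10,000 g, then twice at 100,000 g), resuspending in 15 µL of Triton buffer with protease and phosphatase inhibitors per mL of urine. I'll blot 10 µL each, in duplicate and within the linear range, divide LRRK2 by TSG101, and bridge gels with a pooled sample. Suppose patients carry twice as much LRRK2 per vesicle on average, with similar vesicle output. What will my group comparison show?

Let's follow one vesicle from bladder to gel. It sits for hours in warm urine, then in a collection cup, with LRRK2 and TSG101 both inside its membrane, largely sheltered from urinary proteases. It has no means of making more of either. It stays suspended at 500 g, mostly survives 10,000 g, and pellets twice at 100,000 g. Only when Triton opens it do its contents become exposed, and by then our inhibitors are present. So the total LRRK2 we measure should still reflect what the cell packed.

Our vesicle could get caught in uromodulin filaments while the urine cools and be discarded in the 10,000 g pellet. That loss can be substantial and differ between donors, but it removes both proteins together, so the ratio largely cancels it. To distort the comparison, trapping would have to favour LRRK2-rich vesicles and differ between groups, which we have little reason to expect with identical handling.

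We might also wonder whether our vesicle carries as much TSG101 as one from the next donor. It may not, since vesicles come from different cell types and budding routes. However, each lane averages over an enormous number of them, and the remaining differences between people add scatter without favouring either group. To erase our effect, patients would need about twice the TSG101 per vesicle, and nothing here suggests that. If we allow, roughly, a twofold standard deviation in individual ratios, 30 people per group gives about 20% uncertainty on the fold difference, which leaves a doubling visible.

We should therefore see a mean LRRK2/TSG101 ratio about twice as high in patients, probably statistically clear on a log scale. With that assumed scatter, a rough 95% interval would be 1.4 to 2.9-fold, and individual patients and controls will overlap considerably.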